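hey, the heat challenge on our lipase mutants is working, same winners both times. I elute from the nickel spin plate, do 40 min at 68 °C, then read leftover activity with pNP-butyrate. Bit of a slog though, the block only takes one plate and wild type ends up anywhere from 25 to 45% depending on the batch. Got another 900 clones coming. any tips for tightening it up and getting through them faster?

Same winners twice means the screen is sound. I'd go hotter and shorter, ideally in a thermocycler with a heated lid.

- Run wild type across 68 to 78 °C for 10 minutes, pick the temperature leaving about 30%, and check your winners still win. Chill plates straight afterwards.
- Dilute eluates at least tenfold into one buffer before heating. Variable imidazole and protein concentration are likely causes of the drift, and imidazole also hydrolyses pNP-butyrate, so include elution-buffer blanks.
- Divide heated by unheated rates for each clone, then normalise to four to six wild-type wells spread across that plate.
- Try one plate as cleared lysate. If the ranking holds, save the nickel step for hits.

That's about 11 plates, so roughly two hours of heating. Retest the top 5% purified.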